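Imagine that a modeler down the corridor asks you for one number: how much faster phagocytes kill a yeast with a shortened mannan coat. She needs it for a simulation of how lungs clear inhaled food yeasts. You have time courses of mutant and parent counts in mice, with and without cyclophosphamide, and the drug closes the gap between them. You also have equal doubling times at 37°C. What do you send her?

If you convert that gap straight into killing, her simulation may credit phagocytes with the work of body heat. A mutant that thrives at 37°C can stall near 38°C, where mice spend their nights, and cyclophosphamide can cool them roughly a degree. So measure both strains' growth from 36 to 39°C, and record each group's core temperatures day and night. Give her temperature-dependent growth terms first. Then estimate extra killing from the rescue remaining at matched body temperatures, ideally using confirmed phagocyte depletion, since the drug has other effects.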